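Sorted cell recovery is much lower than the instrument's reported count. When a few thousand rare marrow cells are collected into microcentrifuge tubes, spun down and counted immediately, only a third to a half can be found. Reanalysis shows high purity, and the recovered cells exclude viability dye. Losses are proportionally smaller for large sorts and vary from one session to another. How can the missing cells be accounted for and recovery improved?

Most of the missing cells are probably stuck to the tube or discarded with the supernatant. A few thousand cells form no real pellet, and a roughly fixed loss to plastic hurts small sorts most. The instrument also counts sort decisions rather than cells arriving, so high purity says little about recovery.

These are the causes to consider, likeliest first:

- Cells are lost during spinning and aspiration. Coat low-binding tubes with serum or 2% BSA for at least 30 minutes, spin at 400 to 500 g for 8 to 10 minutes in a swinging bucket, and leave 30 to 50 µl behind.
- Droplets hit the wall and dry, which varies with stream alignment and static. Collect into at least 500 µl of medium containing protein, check the aim in the actual tube, and invert promptly afterward.
- The drop delay is slightly off, delivering empty drops while purity stays high. Recalibrate just before sorting and after any clog or breakoff drift.
- The count is unreliable. With 3,000 cells in 100 µl, a hemocytometer shows only three per large square, so use counting beads on a cytometer.

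One session with spare marrow should separate these. First, sort 50 cells into a small drop on a slide and count them under the microscope. A shortfall there points to the sorter. Then sort 3,000 cells into each of six tubes, and count three directly with beads and three after your usual spin, keeping the supernatants to count too. Low numbers before spinning implicate aim or adhesion, while a drop afterward implicates the spin. If fluorescent beads sort accurately but cells don't, suspect lysis, which viability dyes miss, and try a 100 µm nozzle at about 20 psi.

Around 70 to 90% recovery before spinning is a reasonable target. Wherever possible, skip the spin altogether by sorting straight into culture wells or lysis buffer, since 3,000 droplets add only about 3 to 10 µl.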